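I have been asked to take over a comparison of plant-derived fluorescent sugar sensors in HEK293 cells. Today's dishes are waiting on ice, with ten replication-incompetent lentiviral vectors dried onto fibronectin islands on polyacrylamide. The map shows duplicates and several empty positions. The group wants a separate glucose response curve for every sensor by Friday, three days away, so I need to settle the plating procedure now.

Normally I would rinse a coated dish and later wash off the floaters, but here both habits could mix the sensors. The dried vector apparently stays near where it was deposited and enters cells settling on top. A wash might push it, or cells carrying it, next door. I would then be averaging different sensors into one curve. Nor do I need washing to make the pattern, because cells cannot colonise the bare gel.

I will therefore add the suspension gently to the dry surface, in complete medium at about 40% confluence. The dishes will sit untouched for 30 minutes at room temperature, then go steadily into 37 °C and 5% CO₂ with no medium change. By Friday the established islands should tolerate my glucose exchanges.

I should remember that the support for this is slim and the mechanism is a guess. I will wash one spare dish and compare the fraction of fluorescent cells at its empty positions with the others. Unless it is cleaner, I will keep plating without washes.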